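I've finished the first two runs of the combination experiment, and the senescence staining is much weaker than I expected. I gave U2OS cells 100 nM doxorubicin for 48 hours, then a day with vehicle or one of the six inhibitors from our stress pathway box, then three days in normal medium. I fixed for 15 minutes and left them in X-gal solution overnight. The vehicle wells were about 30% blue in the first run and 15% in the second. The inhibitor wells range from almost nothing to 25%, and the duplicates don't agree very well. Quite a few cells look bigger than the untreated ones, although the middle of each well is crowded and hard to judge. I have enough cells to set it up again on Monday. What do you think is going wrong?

My best bet is that the doxorubicin arrests only some of the cells, and the rest overgrow them during the four days after washout. Big cells alongside crowded centres fit that, and uneven density would explain the poor duplicates. I wouldn't rank the inhibitors from these runs.

Before Monday, look at the stained plates. If the big cells are blue and the crowded patches are small, pale cells, the problem is escape. If the big cells are pale too, suspect the stain or timing.

- For escape, seed more sparsely and try a higher dose. Start around 5,000 cells per cm², with untreated controls lower or plated later. Rock the plate in a cross, without swirling, and leave it on the bench for 20 minutes so the cells settle evenly.
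- The stain may be underperforming. Make it fresh, check that the complete solution is pH 6.0, and incubate sealed for 16 hours at 37°C without CO2. Your 15 minute fixation is usually fine, but 5 minutes in 2% formaldehyde with 0.2% glutaraldehyde preserves more activity.
- You may be staining early. Six days after first dosing is borderline, and the signal often strengthens by days 8 to 10, although waiting only helps if the arrest holds.

On Monday I'd leave out the inhibitors and run 0, 100, 200 and 300 nM doxorubicin for 48 hours in triplicate, using a fresh aliquot. Keep your vehicle step, and fix one plate on day 6 and another on day 9. Give spare wells 10 µM EdU for the last 24 hours, and count at least 200 cells per well in preset fields with a nuclear counterstain.

Take the lowest dose that gives stable cell numbers, under about 10% EdU positivity and mostly blue cells. Keep counting total cells when the inhibitors go back in, since killing or slowing the escapers also changes the percentage. If arrest is solid but the blue stays weak, score EdU, p21 and nuclear size instead. Use that score too if your six include bafilomycin A1, which can suppress this lysosomal stain for a week after washout in cells that otherwise still look senescent. Other lysosomal inhibitors might do the same, though that wouldn't explain your weak vehicle wells.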